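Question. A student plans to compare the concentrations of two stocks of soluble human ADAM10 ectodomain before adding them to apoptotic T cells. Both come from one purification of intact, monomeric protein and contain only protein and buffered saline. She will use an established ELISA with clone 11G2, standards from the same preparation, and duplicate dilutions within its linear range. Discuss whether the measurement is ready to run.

Model answer. Saturation is the usual worry in an ELISA, but her dilutions lie within the linear range.

A subtler issue is that amount is inferred from a single recognition site. If something obstructs that site in one sample, the sample reads falsely low. This antibody invites the question, since it scarcely stains apoptotic T cells although their ADAM10-dependent shedding rises. Exposed phosphatidylserine probably holds the epitope too close to the membrane, so 11G2 alone cannot compare surface abundance on live and apoptotic cells.

Such obstruction requires a cell surface or other membrane next to the protein while the antibody is binding. These stocks contain neither cells nor lipid, and they meet the T cells only after measurement. Stocks and standards therefore present the same protein in the same state. She should run the ELISA as written, read both stocks from the standard curve and multiply by their dilution factors.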